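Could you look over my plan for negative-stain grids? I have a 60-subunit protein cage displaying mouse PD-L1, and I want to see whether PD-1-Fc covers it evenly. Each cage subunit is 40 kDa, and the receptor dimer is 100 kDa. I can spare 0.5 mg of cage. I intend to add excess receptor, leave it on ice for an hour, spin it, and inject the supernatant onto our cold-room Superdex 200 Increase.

Save any pellet from that spin. A highly multivalent particle with a bivalent receptor can precipitate almost entirely in the cold, so you might inject only free receptor. BAFF 60-mer with atacicept does this, yet dissolves into intact particles when warmed. Your pair may differ, so first chill a little mixture and return it to room temperature.

If it clouds and then clears, proceed as follows.

1. Start with 2.5 receptor dimers per subunit: 0.5 mg × 2.5 × 100/40 gives about 3.1 mg of receptor.
2. After the hour on ice, spin briefly at 4°C. Check the supernatant for cage before discarding it.
3. Dissolve the pellet in your binding buffer at room temperature.
4. Keep any further spin, the column, buffer and collector at room temperature, and take the early peak.
5. Without chilling, dilute to about 20 µg/ml and stain with 2% uranyl formate.

Confirm both proteins by SDS-PAGE and image bare cages alongside, since aggregates also elute early. If warming leaves the aliquot cloudy, try dilution, more receptor or monomeric PD-1.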